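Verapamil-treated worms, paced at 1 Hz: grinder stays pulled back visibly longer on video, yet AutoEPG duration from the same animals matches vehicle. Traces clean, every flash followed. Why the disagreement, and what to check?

Both could be right. AutoEPG duration normally runs from E to R, and R reports corpus repolarisation. The grinder sits in the terminal bulb, which repolarises at the small, later r spike, so my best bet is a prolonged bulb action potential. L-type blockers can lengthen E to r without shifting R, though the evidence is mixed, so check it in your worms.

Hand-score E, R and r blind in about 20 pumps per worm, which also excludes misplaced markers. Look for a small deflection with R's polarity, searching up to the next pump. Mark unclear r spikes as missing, never substitute R, and report each group's scorable fraction.

Alternatively, the grinder may return slowly after a normal action potential. To separate these, align video and EPG to the flash and make separate corpus and grinder kymographs. Late grinder return with unchanged r points to mechanics, while both shifting points to delayed bulb repolarisation. If R tracks light-off, your pulse is setting the duration, so shorten it to the minimum that paces reliably.

If r is unresolvable, use pharyngeal voltage imaging. Meanwhile, report the two durations separately.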